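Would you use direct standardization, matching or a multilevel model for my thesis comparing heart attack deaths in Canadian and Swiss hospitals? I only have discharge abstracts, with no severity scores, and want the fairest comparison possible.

I'd use a multilevel logistic model, with country as a fixed effect and a random intercept for hospital, then standardize its predictions to the pooled patients to report a risk difference. Adjust for age, sex, year, infarct type and a few chronic conditions. Leave out shock and procedures, which can reflect the care received.

Direct standardization by age and sex makes a good, transparent first table, and is enough if you lack hospital identifiers. Matching helps mainly when the populations overlap poorly, which is unlikely here. None of the three recovers unmeasured severity.

Fairness will depend more on making the records comparable. Use the same definition (principal diagnosis I21, checking how each country uses I22), join transfers into single episodes, and count in-hospital deaths within 30 days of first admission. Because discharge and transfer practices differ, repeat the analysis at seven days. If you can't link stays, show results with and without transfers.

A country that leaves emergency department deaths out of its abstracts will look better, especially at seven days. Your two may not differ here, so check their rules and the share of deaths on arrival day. If capture differs, also report results excluding all stays with identical admission and discharge dates, both deaths and survivors, in both countries. This understates mortality and can hide differences in early care.

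Compare diagnoses per record before trusting comorbidity adjustment, because the country that codes more thoroughly will look sicker and so perform better. Show estimates with and without comorbidities, and add STEMI alone as a more uniform group.

Check your Canadian coverage early, as the Discharge Abstract Database excludes Quebec.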